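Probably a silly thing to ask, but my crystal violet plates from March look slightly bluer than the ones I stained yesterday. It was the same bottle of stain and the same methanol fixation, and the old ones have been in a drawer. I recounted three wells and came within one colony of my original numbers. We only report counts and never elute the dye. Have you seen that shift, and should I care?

No, you needn't care. A slight shift in hue is unsurprising in stored crystal violet plates, and a recount within one colony shows that your readout hasn't changed.

The dye's apparent colour depends on how much is bound, how dry it is and its local chemical environment. My best guess is that you're comparing a thoroughly dried plate with one that still holds a little moisture. Small differences in rinsing or the pH of the rinse water could also do it, as could some ageing of the dye. None of these changes how many colonies were fixed to the plastic. Intensity would matter if you were eluting and comparing absorbance between batches, but for counts you only need to tell a colony from the background.

Keep your March numbers and carry on with the same bottle and protocol. There's no need to restain or recount the rest. A few habits are useful if you want to come back to the plates later:

- Scan or photograph each plate once it's dry, ideally within a few days of staining. A flatbed scan at 600 dpi is usually plenty for a permanent record.
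- Let plates dry completely before stacking them, then keep them dark and dry, since light fades the dye and damp can make it bleed. Your drawer is fine.
- If old and new plates will share a figure, image them together with the same lighting and white balance, or show them all in greyscale so the hue doesn't distract anyone.
- If you ever count automatically, check the threshold against a hand count of a couple of wells from each batch, because software can be more sensitive to colour than you are.

If you're curious, put yesterday's plates in the same drawer and compare them again in a couple of weeks. If they've caught up, it was drying or storage, and if not, it was probably the rinse.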